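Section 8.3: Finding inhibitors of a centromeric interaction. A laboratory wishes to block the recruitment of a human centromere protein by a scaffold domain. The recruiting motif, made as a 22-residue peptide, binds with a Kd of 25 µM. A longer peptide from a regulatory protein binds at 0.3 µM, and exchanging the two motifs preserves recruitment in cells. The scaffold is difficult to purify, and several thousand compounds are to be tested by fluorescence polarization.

The natural first attempt is to attach a dye to the recruiting peptide. Half binding would then take about 25 µM scaffold, which wastes protein and blunts inhibition. Labeling can also make a soluble peptide insoluble.

A tracer, however, need only occupy the site being studied. Interchangeable motifs suggest a shared site, so label the tighter regulatory peptide, retaining its proven boundaries, and leave the recruiting peptide unlabeled.

Confirm that the conjugate is soluble and measure its Kd against a construct with an exposed site. For half binding, total scaffold equals Kd plus half the tracer concentration. An unchanged Kd and 0.04 µM tracer would require 0.32 µM.

Then titrate the recruiting peptide toward 500 µM, solubility permitting. A sigmoidal decline toward free-tracer polarization validates the substitution and provides the positive control. Obtain affinity from a full competitive fit, and recheck conditions in plates containing DMSO. Confirm hits by pull-down with the centromere protein itself, remembering that compounds selective for that partner can escape this screen.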